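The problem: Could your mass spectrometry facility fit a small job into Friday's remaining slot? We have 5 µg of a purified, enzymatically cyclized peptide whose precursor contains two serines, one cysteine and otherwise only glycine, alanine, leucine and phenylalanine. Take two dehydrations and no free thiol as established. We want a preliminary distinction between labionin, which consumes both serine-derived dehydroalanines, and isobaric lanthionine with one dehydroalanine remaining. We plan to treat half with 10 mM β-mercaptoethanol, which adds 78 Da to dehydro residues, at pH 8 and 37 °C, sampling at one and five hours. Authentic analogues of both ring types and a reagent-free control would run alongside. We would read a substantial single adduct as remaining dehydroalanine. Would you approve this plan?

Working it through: What you will write down is the fraction of peptide that gains 78 Da, so let's see whether that could appear without a remaining dehydroalanine, or fail to appear with one.

A false positive needs somewhere else for the reagent to attach. Glycine, alanine, leucine and phenylalanine offer no reactive side chains. A mixed disulfide would require the free thiol you have excluded, and would add 76 Da anyway. A noncovalent cluster is unlikely to survive ordinary desolvation, and should also show up with your labionin analogue.

The more interesting possibility is that the treatment creates what it detects. These rings form by Michael addition, and reversing that would expose a dehydroalanine for mercaptoethanol to trap. On general chemical grounds I would expect this to need harsher conditions than pH 8 and 37 °C. More usefully, your authentic labionin experiences the same five hours, so appreciable ring opening would be visible there.

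Going the other way, a real dehydroalanine might react too slowly. But both dehydrations come from serine, so the sluggish dehydrobutyrine formed from threonine is not in play. The thiol is in large excess, the lanthionine analogue shows whether the conditions work, and the two time points reveal a reaction that is still climbing. Your peptide could be more hindered than its analogue, which makes a negative somewhat less decisive than a positive, but that is acceptable for a preliminary assignment.

Could the peak heights mislead us? Adduct and parent may ionize differently, though hardly enough to confuse substantial conversion with almost none, and the reagent-free sample reveals anything already sitting at that mass. Material is adequate too. For a peptide of one or two kilodaltons, 2.5 µg is over a nanomole, ample for both measurements.

None of these objections gives me a reason to change the design, and I am confident it suits the question. A substantial single adduct, with the analogues behaving as expected, supports lanthionine plus dehydroalanine, while an unchanged mass favours labionin. Yes, take Friday's slot and run it as written.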